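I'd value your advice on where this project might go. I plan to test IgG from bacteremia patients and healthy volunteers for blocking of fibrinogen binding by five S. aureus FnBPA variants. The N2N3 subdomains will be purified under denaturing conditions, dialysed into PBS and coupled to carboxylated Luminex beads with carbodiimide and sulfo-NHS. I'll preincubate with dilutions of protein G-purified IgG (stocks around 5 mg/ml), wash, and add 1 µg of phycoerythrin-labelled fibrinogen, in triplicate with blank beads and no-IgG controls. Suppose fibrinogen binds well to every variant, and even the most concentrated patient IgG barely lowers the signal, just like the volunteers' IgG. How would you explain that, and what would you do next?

Following the antigen first, some N2N3 may misfold during dialysis, and amine coupling will obscure some surfaces. However, fibrinogen reports only on molecules that can still bind it. Strong binding to all five variants, with low blank beads, suggests that a useful fraction is folded and accessible. Misfolded protein could soak up some antibody, but the beads carry little antigen compared with the specific IgG likely to be in a concentrated sample.

On the antibody side, protein G recovers all four human IgG subclasses, and promptly neutralised acid elution usually preserves binding. You leave IgA and IgM behind, which limits the conclusion to IgG. Your stocks are roughly half the serum concentration, so the top dose is informative provided it is only modestly diluted.

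The wash is the more plausible place to lose an effect. Once free IgG is gone, weak blockers can dissociate and fibrinogen can take their place. Yet affinity-matured IgG bound bivalently to a coated bead usually stays through a short incubation. Your fibrinogen, roughly 30–60 nM in 50–100 µl, is also far below its plasma concentration. You could miss weak blockers, but are unlikely to erase potent inhibition across all five variants.

The likeliest explanation is therefore that these patients have little IgG that effectively blocks fibrinogen binding by N2N3. They may have plenty against other surfaces of the domain, or against parts of FnBPA absent from your construct, since the binding trench is a small target.

Next, I would measure IgG binding on the same beads to distinguish scarce antibody from abundant nonblocking antibody. Repeat a subset without the wash, using unlabelled fibrinogen to confirm specificity and, if available, a known blocking antibody. If the result holds, compare acute and convalescent samples, test opsonophagocytosis, and ask whether immunising with N2N3 can raise the blockers that infection apparently does not.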